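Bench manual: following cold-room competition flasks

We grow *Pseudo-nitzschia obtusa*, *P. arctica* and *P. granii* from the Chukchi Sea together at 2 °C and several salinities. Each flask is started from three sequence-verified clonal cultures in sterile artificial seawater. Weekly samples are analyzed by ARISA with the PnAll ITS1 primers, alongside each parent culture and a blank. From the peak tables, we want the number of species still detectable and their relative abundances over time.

Counting every peak gives misleading results when PnAll primers are used on natural polar communities. There they also amplify *Fragilariopsis oceanica*, at 190 bp, and possibly other genera. These flasks contain only three verified clones in sterile artificial medium, so there is no source of those products. Use the ordinary calculation, in which all peaks count and total signal is the denominator.

1. Calibrate sizes against the parent cultures, because apparent lengths vary between instruments. The corrected positions are 147 bp for *P. obtusa*, 178 bp for *P. arctica* and 180 bp for *P. granii*. The latter two run 1 bp longer than their sequences predict.

2. Check that the blank is clean and that no peak is off scale. Dilute and rerun saturated samples, since a clipped peak understates the dominant species.

3. Keep bins 1 bp wide. Two of the species lie only 2 bp apart, and coarse bins could combine them.

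4. Apply the same noise threshold and signal measure throughout the experiment. Changing either could look like a change in the flask.

5. Count the peaks above the threshold to obtain richness. Each represents one of the species you added. Record a missing peak as "not detected," because a rare species may persist below the threshold.

6. Divide each peak's height by the sum of all peak heights in that sample. All the signal belongs to *Pseudo-nitzschia*, so nothing needs to be subtracted. If a profile has no peaks, leave its proportions undefined and check the extraction and PCR.

7. Plot the proportions against time for each flask, and compare salinities using flasks as replicates, since weekly samples from one flask are not independent.

Label the results as shares of amplified ITS1 copies. Species can differ in copies per cell, so run mixtures of known cell numbers if you need to relate signal to cells.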